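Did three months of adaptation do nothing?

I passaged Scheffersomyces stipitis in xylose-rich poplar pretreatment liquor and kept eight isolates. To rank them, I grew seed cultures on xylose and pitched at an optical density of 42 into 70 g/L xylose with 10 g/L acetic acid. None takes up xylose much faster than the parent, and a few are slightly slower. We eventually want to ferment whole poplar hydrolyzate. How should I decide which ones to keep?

An uptake curve from a dense culture reflects both how soon the cells start using xylose and how fast they use it once induced. With little new growth, the seed culture largely sets their starting state. Yours arrived induced, so you mostly measured the second property. In whole hydrolyzate they will consume glucose first, then have to induce xylose metabolism in the presence of acid. Adaptation may have improved that step, even in xylose-rich liquor.

Keep all eight until you have done the following.

1. Split each isolate and the parent between defined seed media differing only in their sugar, 50 g/L glucose or 50 g/L xylose. Either medium alone can miss an improved strain.
2. Harvest at one growth stage while sugar is still present, since running out of glucose can release repression. Wash without sugar and pitch straight away at your usual density.
3. Run both seed types in 70 g/L xylose at 0, 5, 10 and 15 g/L acetic acid, with equal pH and aeration. Expect acid to slow glucose-grown cells more. The zero level shows whether a switching advantage also exists without acid.
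4. Work out q = xylose concentration decrease / (hours × mean biomass concentration), and note ethanol yield. Start the clock at pitching so that lag counts, and use one endpoint before any flask exhausts its xylose.
5. Make a separate ranking against the parent for each seed sugar. Divide glucose-grown q by xylose-grown q to get a switching index, which is near one when switching costs little. Test for a strain × preculture interaction before pooling.
6. If the lists disagree, choose from the glucose-grown list for your process. Confirm those isolates in poplar hydrolyzate, measuring rates per liter as well as per gram of cells.

The evidence for reversed rankings is slim and the mechanism is unknown, so your isolates may really be unimproved. The glucose-grown flasks will show whether your first screen missed a gain in switching.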